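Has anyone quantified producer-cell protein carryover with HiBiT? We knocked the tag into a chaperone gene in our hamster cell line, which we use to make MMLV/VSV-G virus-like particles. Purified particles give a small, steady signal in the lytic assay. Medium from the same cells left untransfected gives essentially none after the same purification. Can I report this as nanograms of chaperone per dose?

Leaving the cells untransfected removed the particles from your control. Such particles can generate lytic signal without HiBiT, potentially enough to explain a trace impurity. You must measure how much yours give. Purify three independent batches from the untagged parental line identically, and read them beside your sample within the linear range. Subtract buffer, adjust the parental readings to your sample's p30 capsid input, and subtract their mean. Report nanograms only if what remains exceeds three standard deviations of those adjusted readings. Otherwise, the chaperone is undetected above particle background.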